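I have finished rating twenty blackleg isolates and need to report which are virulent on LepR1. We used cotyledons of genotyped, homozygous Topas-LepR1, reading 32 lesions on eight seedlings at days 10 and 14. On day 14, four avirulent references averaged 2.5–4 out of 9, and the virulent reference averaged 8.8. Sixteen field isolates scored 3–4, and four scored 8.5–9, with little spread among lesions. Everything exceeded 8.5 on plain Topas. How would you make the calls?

Ordinarily one calls the high scorers virulent, a reading that fails when the host's background expresses the resistance gene poorly. On some Westar-derived lines, for instance, certain avirulent isolates produce large lesions even while an avirulent control looks normal. Your gene is in Topas, however, which expresses it strongly, as your four avirulent references bear out. The ordinary reading is right here, and you need no second background.

1. Start with infection on the parent. Each isolate must exceed about 8 on plain Topas by day 14. All of yours did, so the low scores cannot be blamed on poor inoculum, and nothing needs repeating.
2. Take the cutoff from your references. The avirulent ones reach no higher than 4, and the virulent one sits at 8.8. A boundary near 6 falls comfortably in that gap, and none of your field isolates is close to it.
3. Consider the individual lesions. You have enough of them, on both dates, and their narrow spread means the averages are not concealing a mixture of resistant and susceptible reactions. Keep the day 10 readings in the table alongside the final ones.
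4. Call the four isolates at 8.5–9 virulent on LepR1. They cause essentially as much disease with the gene present as without it.
5. Call the sixteen at 3–4 avirulent on LepR1. They fall within the avirulent reference range while causing full disease on the parent.
6. Write up the result as four virulent isolates out of twenty. Name the line, say how the seed was verified, and include the reference and parent scores so that readers can see the basis for each call.

Describe these as cotyledon reactions of the isolates you sampled, since how LepR1 crops fare in the field is a separate question. With that wording, the report can go out now.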